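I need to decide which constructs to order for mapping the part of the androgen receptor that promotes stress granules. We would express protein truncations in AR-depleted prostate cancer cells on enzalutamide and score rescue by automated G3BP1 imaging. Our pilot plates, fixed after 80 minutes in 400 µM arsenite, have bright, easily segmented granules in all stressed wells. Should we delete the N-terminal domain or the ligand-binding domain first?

Hold the order until you have a defect to rescue. At 400 µM and 80 minutes, depleted cells assemble granules anyway, so even empty vector would appear to work. Knockdown causes only a delay, which is lost above about 100 µM.

First, give control-siRNA cells a day of 10 µM enzalutamide or vehicle, followed by an hour of 0, 10, 20, 50 or 100 µM arsenite. Enzalutamide sensitizes the cells, so pick the lowest dose where the combination clearly works and neither agent does alone, probably near 20 µM.

Then image knockdown and control under that combination at 30, 60 and 75 minutes. Plan to score rescue at 30–60 minutes, before the gap closes. Evidence for this window is narrow, so verify it with a second siRNA.

Before choosing domains, test an AR degrader under those conditions and confirm that the mRNA survives. Assembly can withstand near-complete loss of AR protein. If only siRNA delays it, the transcript is the likelier contributor, and protein truncations could mislead you.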